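When part of a model is imposed wrongly, the remaining parameters pay for it.

To calibrate a voltage-sensitive dye, physiologists raise potassium around cells and compute the resulting voltages. Borrowed permeabilities that exaggerate the role of other ions make those voltage steps too small. The dye's fitted sensitivity rises to compensate, and later responses are underestimated.

In models of gut communities, using proportions amounts to holding total abundance steady. If antibiotics make it fluctuate greatly, estimated growth rates may bear no relation to those from absolute counts, perhaps because they absorb the fluctuation. Neither analysis tests its own premise.

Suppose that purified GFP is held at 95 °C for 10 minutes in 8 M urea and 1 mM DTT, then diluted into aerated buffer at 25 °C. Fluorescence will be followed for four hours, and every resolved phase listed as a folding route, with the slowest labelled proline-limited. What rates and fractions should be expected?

The untested premise here is that folding accounts for 100% of recovery. Like the permeabilities or the steady total, it passes its error onward. A slow phase of another origin would take the proline label and dilute the real folding fractions.

The sizes are particular to GFP. Even without deliberate reduction, 10–20% of recovery can appear near 0.02 min⁻¹, probably through maturation of immature protein. True proline-limited folding runs near 0.15 min⁻¹, so the label would understate it roughly eightfold.

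Fit three exponentials with the third rate free. Then measure the same variant's reoxidation, by denaturing with 5 mM dithionite and diluting without it. If the rates match, exclude the third phase from folding. For hypothetical amplitudes of 60, 25 and 15, report folding fractions of 60/85 and 25/85, or 71% and 29%, with a separate maturation share of 15%.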